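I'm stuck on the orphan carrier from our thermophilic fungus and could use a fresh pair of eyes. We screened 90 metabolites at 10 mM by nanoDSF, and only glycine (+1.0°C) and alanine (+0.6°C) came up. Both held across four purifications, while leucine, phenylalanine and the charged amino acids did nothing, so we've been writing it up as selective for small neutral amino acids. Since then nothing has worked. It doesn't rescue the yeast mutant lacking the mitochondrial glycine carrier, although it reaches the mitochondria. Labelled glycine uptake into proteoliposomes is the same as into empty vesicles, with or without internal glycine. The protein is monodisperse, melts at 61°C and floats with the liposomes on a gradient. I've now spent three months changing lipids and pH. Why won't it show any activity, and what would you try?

Glycine probably isn't its substrate. At 10 mM, glycine and alanine can add up to about 1°C to mitochondrial carriers that don't transport them, so they can reproducibly top a screen that lacks the real substrate. Both functional tests also disagree with the assignment. I'd pause the optimisation and drop the selectivity claim, which the other amino acids' negatives don't establish.

Test both at 10 and 50 mM on yours and a few carriers with unrelated substrates (phosphate, ADP/ATP, oxoglutarate), matching buffer, detergent and lipid. Similar shifts from each protein's own baseline would indicate general stabilisation.

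Then choose candidates from phylogeny and binding-site residues, including cofactors your screen missed. Test them by complementing the corresponding yeast mutants and by exchange into vesicles preloaded with 5 to 10 mM substrate.

Less likely, this thermophilic protein is too cold or was inactivated during purification. Try uptake once at 40 to 45°C with a leak control, and reconstitute a known carrier alongside. If candidates run out, try metabolomics on mitochondria from your expressing yeast.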